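You might think that a dilute DNA extract just calls for a bigger volume in a rapid nanopore library. Yet with one common elution buffer, adding more reportedly makes the library worse, possibly because of its azide preservative. Every extra microlitre of DNA is an extra microlitre of buffer.

Now take an enzyme assay for oxidised glutathione in blood. Samples extracted with dichloromethane read about half what they should against unextracted standards, probably because residual solvent slows the enzyme. In each case, something from an earlier step travels with the target and hampers its measurement.

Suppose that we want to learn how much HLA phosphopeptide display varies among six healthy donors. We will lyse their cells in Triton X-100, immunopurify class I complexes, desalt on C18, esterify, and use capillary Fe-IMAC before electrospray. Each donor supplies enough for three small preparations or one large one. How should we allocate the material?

Both allocations assume that signal follows the amount of target, although the target arrives with leftovers. Scale up and you may scale up the interference. Replicate and you repeat it. Our equivalents of buffer and solvent are detergents and polymers, which come through C18 and probably suppress ionisation. C18 can also lose hydrophilic peptides. We could overlook shared peptides and conclude that donors differ more than they do.

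So settle the cleanup first. Simply using less won't recover lost peptides. Use a hydrophilic interaction, or HILIC, tip, binding in 90% acetonitrile with 20 mM ammonium formate and eluting with 50% acetonitrile/0.2% acetic acid. The evidence is thin, so pilot it against C18 with spiked standards, then choose three preparations if a third of the material gives enough signal. In every preparation, lyse with Benzonase and 2 mM MgCl₂ to stop DNA blocking the capillary, and hold both esterification rounds to 15 minutes.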